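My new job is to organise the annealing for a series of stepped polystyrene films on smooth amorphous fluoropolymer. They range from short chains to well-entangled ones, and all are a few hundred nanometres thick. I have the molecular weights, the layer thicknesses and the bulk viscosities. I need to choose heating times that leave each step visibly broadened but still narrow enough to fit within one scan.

Bulk viscosity alone would make me overheat these by running too long, because even the reduced slip of slow levelling can carry most of the flow. I should allow a slip length b of about 30 nm at 10 kg/mol, but 300–350 nm above roughly 100 kg/mol. That plateau scales as monomer size times entanglement length in monomers, so longer chains add little. I will divide each no-slip time by 1 + 3b/h₀, with h₀ the base thickness plus half the step. For long chains at 300 nm, I need only about a quarter of the time.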